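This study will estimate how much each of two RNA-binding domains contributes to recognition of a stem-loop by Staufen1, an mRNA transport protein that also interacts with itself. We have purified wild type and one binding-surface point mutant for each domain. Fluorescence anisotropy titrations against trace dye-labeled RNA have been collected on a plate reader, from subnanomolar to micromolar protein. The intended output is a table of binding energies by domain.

Complex size will be determined before any energy is assigned. In a self-associating protein, inactivating one domain can weaken binding yet produce a larger complex, apparently by multimerization. A smooth anisotropy curve cannot exclude this, so a simple Kd ratio might compare different assemblies. Whether these mutants behave that way must be tested.

1. Each variant will undergo gel filtration with RNA in assay buffer at a minimum of three protein concentrations, below, near and above its midpoint. Fractions will be immunoblotted. A stationary peak will suggest a defined complex, and growing mass will suggest multimers.

2. RNA alone will mark free probe, which can elute as though heavier than it is. Protein alone will show whether assembly needs RNA.

3. Stoichiometries will be considered approximate, with light scattering used for unclear cases.

Where mutant and wild-type stoichiometries agree, the table will give ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Elsewhere it will give apparent Kd and size, and the domain's role will be checked using isolated domains confirmed to be monomeric.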